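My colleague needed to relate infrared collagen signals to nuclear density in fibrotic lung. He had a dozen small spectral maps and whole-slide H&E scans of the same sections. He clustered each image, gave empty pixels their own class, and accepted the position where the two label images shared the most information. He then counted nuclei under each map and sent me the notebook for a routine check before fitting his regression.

The regression should wait, since those nuclei may come from the wrong places. His score, plain mutual information (MI), tends to favor background-rich windows. The empty class does not protect him: collagen consistently paired with glass still raises MI and can outweigh a weak true match.

He should keep the clustering approach but repeat the search, maximizing restricted mutual information:

RMI = MI + m·log₂(0.75) + b·log₂(1 + 0.25m/b).

This uses a penalty strength α of 0.25, with MI in bits over all classes. The share of pixels that are background in exactly one image is m, and the share that are background in both is b. The last term vanishes when b is zero. Pairings between tissue classes remain unconstrained.

His infrared mask must come from integrated raw absorbance, since corrected spectra make airspaces resemble tissue. His stain mask should select near-white pixels after glass subtraction in optical density space.

Before recounting nuclei, he should verify that vessels and airways overlap, that m is small, and that changing α or the cluster numbers leaves each map in place.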